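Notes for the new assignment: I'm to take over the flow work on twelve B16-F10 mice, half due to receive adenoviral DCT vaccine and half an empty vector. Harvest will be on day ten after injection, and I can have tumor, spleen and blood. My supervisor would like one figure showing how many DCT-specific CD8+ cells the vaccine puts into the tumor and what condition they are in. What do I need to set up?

I should run intracellular IFN-γ alongside tetramer and give each count its own place in the figure. Tetramer will come out lower in these tumors. If I used it as a denominator, I'd get a handsome functional percentage for cells that are actually impaired.

That means three aliquots from each perfused tumor, for tetramer, DCT peptide and medium alone. I'll stimulate at 1 µg/mL for five hours, adding brefeldin A one hour in, and subtract the medium-only result. My gates must take in cells that are low for CD3 and CD8, since nearly all stimulated blood responders in this model are dim for both.

Their condition has to come from the responders themselves. I need TNF-α and CD107a in the panel, plus IFN-γ intensity. Spleen matters as a comparator because even blood responders make less cytokine than splenic ones. I'll also need tenfold peptide dilutions, normalized to each sample's 1 µg/mL value and checked for a plateau.

I'll lay out the figure with paired counts on the left and function by tissue on the right.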